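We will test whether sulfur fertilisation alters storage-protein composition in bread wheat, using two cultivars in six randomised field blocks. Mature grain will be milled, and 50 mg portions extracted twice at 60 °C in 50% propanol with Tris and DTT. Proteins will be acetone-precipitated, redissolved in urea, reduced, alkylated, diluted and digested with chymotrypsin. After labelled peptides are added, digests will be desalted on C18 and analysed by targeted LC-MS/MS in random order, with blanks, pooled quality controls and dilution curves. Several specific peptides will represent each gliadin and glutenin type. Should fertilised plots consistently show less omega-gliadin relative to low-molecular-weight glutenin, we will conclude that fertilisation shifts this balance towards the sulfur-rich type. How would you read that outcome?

A lower ratio would make biological sense, because omega-gliadins contain little or no cysteine and methionine, whereas low-molecular-weight glutenins need plenty of sulfur. We should still ask whether preparation could create that pattern, especially since the labelled peptides arrive too late to track extraction, precipitation or digestion.

Extraction is the strongest candidate. Sulfur supply changes glutenin polymerisation, so alcohol alone could recover different proportions of glutenin from the two treatments. Here, however, we extract twice with warm, buffered propanol and DTT, which breaks the disulfide-linked polymers and dissolves their subunits alongside the gliadins. That largely removes this route to a false difference.

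Acetone precipitation and redissolution might recover the two types unequally, but a constant proportional loss cancels when we compare the ratio between treatments. To mislead us, selective losses would have to change with fertilisation, and there is little reason to expect a large effect once the proteins are reduced and handled identically. Similar reasoning applies to digestion. Chymotrypsin suits these proteins, which have few lysines and arginines, and alkylation prevents their cysteines from crosslinking again.

Could the peptides misrepresent their families? Several specific peptides per type limit the influence of any one sequence variant or modification, and treatment comparisons within a cultivar hold the alleles constant. Labelled standards, dilution curves and random run order cover suppression, saturation and drift. Changes in grain size or total protein would not, by simple dilution, alter a ratio measured within one sample.

We should go ahead as planned, and I am fairly confident that the risk of a consistent analytical artefact is low. We would read the outcome as sulfur fertilisation shifting the balance towards low-molecular-weight glutenin in these cultivars under these field conditions. The ratio alone does not say which type changed, but the proposed conclusion does not require that.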